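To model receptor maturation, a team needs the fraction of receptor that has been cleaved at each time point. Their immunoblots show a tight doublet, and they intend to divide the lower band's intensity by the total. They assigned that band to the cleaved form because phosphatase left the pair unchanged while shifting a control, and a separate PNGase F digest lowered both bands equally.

The ratio measures cleavage only if cleavage creates the gap. Suppose phosphate creates it instead. PNGase F leaves that phosphate behind, so two bands remain. Active phosphatase can also leave two, perhaps because glycans shield the site or mask the shift. Both explanations thus fit these data.

To distinguish them, denature and deglycosylate one sample, then incubate matched halves with and without phosphatase. If the bands merge with their total signal preserved, the ratio probably tracks phosphorylation and should stay out of the cleavage model. If they persist, cleavage becomes more plausible but still needs confirmation.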